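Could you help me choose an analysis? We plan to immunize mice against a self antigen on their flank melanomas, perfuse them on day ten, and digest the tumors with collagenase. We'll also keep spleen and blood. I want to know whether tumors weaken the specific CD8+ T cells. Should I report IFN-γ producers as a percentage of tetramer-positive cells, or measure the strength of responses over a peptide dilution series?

Most people would worry about circulating cells contaminating the tumor sample, but your perfusion limits that.

My concern is that your first option defines the population with a signal that could weaken along with the cells. Whenever that happens, the most affected members go missing from the census. After heavy dosing with a fluorescent gene vector, for instance, some of the brightest sensory neurons lose their identifying counterstain, possibly from overexpression, so counting stained cells hides toxicity.

Your counterstain is the tetramer. Stable binding probably demands more receptors, or higher affinity, than responding to hours of abundant peptide does. The direction has to be learned by experiment, and the evidence is narrow, but in this setting tetramer detection can fall further than IFN-γ positivity. You could get over 100% "functional" from impaired cells.

Choose the dilution series, and keep tetramer counts out of the denominator. Start at 1 µg/mL and dilute tenfold, stimulating for five hours with brefeldin A added after the first. Include CD3-low and CD8-low cells, since responders lower both markers. Normalize to each sample's top dose and check for a plateau. Weakening should appear as poorer responses than spleen at intermediate doses, with less IFN-γ per responder and less surface CD107a.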